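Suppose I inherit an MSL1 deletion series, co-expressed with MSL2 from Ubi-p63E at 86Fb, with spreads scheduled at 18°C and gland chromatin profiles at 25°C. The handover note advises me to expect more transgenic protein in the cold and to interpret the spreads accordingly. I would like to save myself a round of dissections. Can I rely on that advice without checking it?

No, not for these glands. The solid part is that adult msl-1-null females carrying wild-type MSL1 and MSL2-FLAG in this arrangement accumulate more of each at 18°C than at 25°C, although GAL4/UAS goes the other way. Extending that to larvae, glands or deletion proteins is a guess. There is also no established size to correct by, and I can't dismiss good X staining as a defect hidden by cooling. Assuming equal levels would be just as unfounded.

So the dissections stay. For each construct, I'll raise siblings at the two temperatures and take third-instar glands from a single sex. Twofold dilutions of both samples will share a gel, with total protein as the loading reference, and I'll probe MSL1 and its partners. Any gap must reappear in another rearing. Each deletion gets a control matched for temperature and copy number.

Comparable bands will let me keep the schedule. With a gap in either direction, I'll start by moving the profiles to 18°C, and join the datasets once the main result holds there.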